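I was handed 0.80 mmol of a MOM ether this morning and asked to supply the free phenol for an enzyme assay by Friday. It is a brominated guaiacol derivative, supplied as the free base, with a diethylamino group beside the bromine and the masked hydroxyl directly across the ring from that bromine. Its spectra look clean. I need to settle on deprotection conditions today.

With those donors, my usual HCl could strip the bromine or substitute chlorine, probably through reversible protonation of that carbon. I want HBr, because any halogen released is then Br₂, which can remake my compound. I'll drip 0.24 mL of acetyl bromide into the substrate in 8 mL of dry methanol at −60 °C, hold for 30 minutes, and allow about 12 hours at room temperature. Once conversion is complete, I'll evaporate straight to the hydrobromide. Precedent is slim, so a few milligrams go first, with LC-MS for both side products.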